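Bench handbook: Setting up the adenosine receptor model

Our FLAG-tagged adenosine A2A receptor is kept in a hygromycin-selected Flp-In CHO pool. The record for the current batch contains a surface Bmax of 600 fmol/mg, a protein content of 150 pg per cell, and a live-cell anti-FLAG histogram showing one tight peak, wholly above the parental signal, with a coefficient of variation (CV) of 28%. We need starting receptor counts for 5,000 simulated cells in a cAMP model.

Resistant cells sharing one integration site can, for some receptors, carry anything from undetectable to very high levels. An unstained pool therefore needs broad mixtures modelled alongside the narrow case. This batch shows one tight positive peak, so proceed as usual.

1. Calculate 0.602 × 600 × 150, or about 54,000 receptors per cell, because binding sets the mean.

2. Draw counts from one lognormal with that mean and a 28% CV, because staining supports that spread.

3. Confirm that the draws reproduce both values, to catch input errors.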